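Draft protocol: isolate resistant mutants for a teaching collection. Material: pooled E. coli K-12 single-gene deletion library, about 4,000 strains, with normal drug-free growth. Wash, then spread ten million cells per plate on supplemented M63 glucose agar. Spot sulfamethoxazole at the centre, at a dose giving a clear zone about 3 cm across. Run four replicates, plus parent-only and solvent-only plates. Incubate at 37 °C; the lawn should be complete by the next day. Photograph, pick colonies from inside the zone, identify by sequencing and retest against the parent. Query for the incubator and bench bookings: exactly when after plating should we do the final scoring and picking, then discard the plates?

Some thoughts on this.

Why are inhibition zones normally read the next day? That timing measures where the bulk population fails to grow. Using it for picking assumes that resistant cells grow about as fast under the drug as the lawn does outside it. Does that hold here? I doubt it. A single deletion will probably give only partial relief from folate starvation. Such a strain may crawl along inside the zone, especially on defined medium. Normal drug-free growth tells me little about that rate.

Could an empty zone instead mean too few cells? Ten million cells gives about 2,500 per strain. The zone covers roughly a ninth of a standard plate, so an average strain has a few hundred cells there. Coverage is ample. Could the supplements bypass the drug? Some can, but a clear zone shows that inhibition is working.

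What does waiting cost? Sulfamethoxazole mainly stalls cells, and its gradient flattens with time. Sensitive cells may therefore creep in from the edge, and spontaneous mutants may appear. But the parent-only plates show that background, and retesting will reject sensitive survivors. Discarding early has no such remedy. A complete lawn and an empty zone on day one could be mistaken for a failed selection.

I think useful colonies may well need several days, though I cannot predict the exact day. I would book the incubator for a full week and do the final scoring and picking at seven days, about 168 hours after plating. Keep the plates bagged against drying, with the parent controls incubated just as long. Photograph at 24 hours for the zone boundary and then daily, picking any distinct colony early if it risks being overgrown. Discard the plates after the final picks have grown on restreaking, around day nine.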